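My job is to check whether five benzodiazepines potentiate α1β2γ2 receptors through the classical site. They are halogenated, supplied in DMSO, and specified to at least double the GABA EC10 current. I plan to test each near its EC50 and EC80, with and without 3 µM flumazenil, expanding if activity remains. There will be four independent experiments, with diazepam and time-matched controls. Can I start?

I'll be judging each drug by a net current, and contrary contributions can disappear inside a net figure. Spikes at opposite phases of a stimulation cycle do so in a locking score, making a driven neuron seem indifferent.

The receptor version is a flat curve, probably from classical-site potentiation balanced by inhibition elsewhere, which gets a compound dismissed without ever meeting flumazenil. Flat or inhibitory compounds therefore need full curves with the antagonist. Mine all at least double the current, however. They are clear potentiators, for which the two-concentration screen is the appropriate test.

I'll start as planned. Where a compound raises the current alone, and leaves it at the GABA-plus-flumazenil level with the antagonist present, I'll assign its potentiation to the classical site.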